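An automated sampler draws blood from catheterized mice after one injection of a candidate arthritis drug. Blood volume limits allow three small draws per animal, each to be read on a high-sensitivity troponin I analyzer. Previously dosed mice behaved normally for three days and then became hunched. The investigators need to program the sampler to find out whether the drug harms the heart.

Concentration follows dC/dt = release − kC, where k is the elimination rate constant. With fast clearance, C ≈ release/k, so troponin tracks recent leakage rather than accumulated damage.

At one hour, leakage may not have begun. By illness, it may have ended, although damage remains. Draws therefore belong between those times, while mice look well.

Release duration is unknown: some labs see troponin fall after 36 hours, while others find it raised at 48. Hence, program 6–8, 24 and 48 hours, including for vehicle controls, and verify with a pilot time course. Routine histology can look normal, so it cannot rescue mistimed draws.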